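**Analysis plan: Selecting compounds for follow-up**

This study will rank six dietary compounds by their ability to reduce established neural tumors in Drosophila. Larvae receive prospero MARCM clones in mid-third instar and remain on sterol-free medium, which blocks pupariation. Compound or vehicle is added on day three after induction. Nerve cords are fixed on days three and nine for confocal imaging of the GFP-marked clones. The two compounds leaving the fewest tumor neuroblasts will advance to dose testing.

Ranking will use Miranda staining. By day nine, many mutant neuroblasts are expected to be quiescent-like and GFP-negative yet still Miranda-positive, so GFP counts could reward a compound that merely dims them.

Scorers will search whole cords with GFP hidden and total all cells in contiguous clusters of supernumerary Miranda-positive neuroblasts. Each treatment's mean will be divided by the vehicle mean. The GFP-positive fraction will be reported separately for every group and day. As cluster scoring lacks independent validation, we will check it against young, fully labelled clones and uninduced controls.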